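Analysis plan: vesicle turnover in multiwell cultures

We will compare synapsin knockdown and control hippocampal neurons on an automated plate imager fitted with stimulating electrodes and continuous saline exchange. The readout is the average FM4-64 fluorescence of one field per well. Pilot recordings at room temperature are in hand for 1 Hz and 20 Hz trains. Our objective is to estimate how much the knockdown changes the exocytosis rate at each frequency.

We will keep 1 mM Captisol, a β-cyclodextrin dye scavenger, flowing through each well during every destaining train. Saline exchange cannot by itself ensure that FM4-64 leaves a fused vesicle before endocytosis. Approximately, k(observed) = f × k(true), where f is the fraction of dye shed per fusion, so retention would depress both groups' rates and could distort their difference. Pilot recordings made without scavenger will be excluded.

**Validation.** Reports from different laboratories disagree, so we will test clearance in both groups. Matched wells will receive FM4-64 without Captisol, FM4-64 with Captisol, or the rapidly dissociating FM2-10 with Captisol. We will proceed only when FM2-10 offers no further acceleration, improving clearance if necessary. We will also measure the drop between the rests flanking a short train. Its fractional loss per second of stimulation should approximate that at the beginning of a long train.

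**Acquisition.** Captisol will be introduced in the wash after loading and maintained, together with glutamate receptor blockers, from baseline onward. Each recording will begin with three minutes at rest and close with 100 seconds at 20 Hz.

**Processing.** Wells whose baseline declines by more than 1.5% per minute will be rejected. We will not apply this rule to single boutons, where it penalizes dim ones. Fluorescence left after the closing train will be subtracted, and traces will be scaled to baseline.

**Estimation.** We will compute k = −(dF/dt)/F, taking F at the start of each window. Windows will span 20 seconds at 20 Hz and 90 seconds at 1 Hz. Single exponentials will be fitted only where k is constant. At 1 Hz, we expect k to decline three- to fourfold over 25 minutes as easily mobilized vesicles destain first, so groups will be compared window by window. Differences at 20 Hz will be attributed mainly to reserve recruitment rather than release probability.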